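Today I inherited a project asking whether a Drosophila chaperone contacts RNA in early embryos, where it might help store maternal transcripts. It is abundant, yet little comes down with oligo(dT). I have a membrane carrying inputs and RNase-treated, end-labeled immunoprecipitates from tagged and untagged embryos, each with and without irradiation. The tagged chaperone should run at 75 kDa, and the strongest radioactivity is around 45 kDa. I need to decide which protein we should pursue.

It is tempting to hunt for a 45 kDa partner, but a small pool of the chaperone itself could carry that label. I will first probe this membrane for the tag, expose it long enough to see trace species, and align the images. I need label that depends on UV and a matching tag band, both missing from untagged embryos. Each species then gets its own score, which is radioactivity minus background, divided by its unsaturated tag signal.

If they match, my biggest worry is that a protease cut the chaperone after homogenization. Finding the short form in unirradiated embryos would not reassure me, because those were homogenized too. I will split a lysate, process one portion immediately, and incubate others with and without extra protease inhibitors. Growth over time or suppression by inhibitors would point to cleavage in the tube. Tagging the other terminus would help reveal a fragment.

Until cleavage is excluded, I cannot claim a distinct embryonic pool. I also cannot call the 75 kDa form inactive, since the kinase might simply reach RNA more easily on a fragment.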